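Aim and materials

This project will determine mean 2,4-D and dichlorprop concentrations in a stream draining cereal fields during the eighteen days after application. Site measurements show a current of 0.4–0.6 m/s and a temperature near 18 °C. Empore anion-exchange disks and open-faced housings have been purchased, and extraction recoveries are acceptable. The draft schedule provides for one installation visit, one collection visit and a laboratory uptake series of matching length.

Every quantitative disk will be covered with a 0.2 µm polyethersulfone membrane, in both calibration and fieldwork. At these velocities, unprotected disks may begin deteriorating after roughly a week and become hard to process at all, regardless of extract cleanup. They will serve only for screening lasting one to four days. Because that lifetime rests on limited evidence, we will inspect uncovered spares on site.

Covered samplers will be calibrated in spiked stream water, renewed before 10% is cleared and analysed at either side of each renewal. For each herbicide, we will fit M(t) = M∞(1 − exp(−kt)) and regress mass on time through the half-time, ln(2)/k. That slope divided by mean water concentration defines Rs.

A covered disk can be halfway to equilibrium by day six, so a single eighteen-day exposure could read low. We will budget for three successive six-day exposures, adjusting to the measured half-times and exceeding them only where later calibration points leave the slope essentially unchanged. Concentrations will be reported as M/(Rs × t), alongside disk condition and replicate agreement.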